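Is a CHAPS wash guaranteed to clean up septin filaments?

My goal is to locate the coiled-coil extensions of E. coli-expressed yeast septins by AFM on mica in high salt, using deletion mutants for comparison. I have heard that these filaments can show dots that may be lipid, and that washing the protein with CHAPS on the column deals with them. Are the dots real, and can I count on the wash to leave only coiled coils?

Yes, the dots are real in at least one yeast complex, and yes, deleting either of two extensions removes them. No, you cannot count on the wash, which has yet to be shown to work. Lipid is the best explanation, but detergent or the coiled coils themselves could be responsible. Your mutants cannot decide, as each loses an extension along with its passengers.

Begin with chloroform-methanol extracts of equal quantities of a dotted and an undotted construct. Analyse them by thin-layer chromatography against phospholipid and detergent standards and a buffer blank. Include a sample spiked before extraction with no more lipid than the dots could account for.

When the spike is visible and both constructs are clean, protein is favoured and washing is unnecessary. Finding lipid or detergent does establish carry-over, though not that it makes the dots. Then try CHAPS on the immobilized protein, remove it, check that the subunits remain together, and image with and without lipid. Dots that go and then return with lipid indicate bound lipid.

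Do the chromatography first, and wash only if it is positive.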